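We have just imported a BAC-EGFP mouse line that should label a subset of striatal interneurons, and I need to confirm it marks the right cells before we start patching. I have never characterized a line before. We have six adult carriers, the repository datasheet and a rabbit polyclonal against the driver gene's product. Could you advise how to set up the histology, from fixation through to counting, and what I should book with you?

I'd stain three carriers, including both sexes, plus a wild-type littermate, and keep the rest for breeding. Check the datasheet for the background strain and reported ectopic expression.

Perfuse with PBS followed by 4% paraformaldehyde, postfix for 4 to 6 hours at 4°C, sink in 30% sucrose and cut 40 µm frozen coronal sections. A vibratome also works and skips the sucrose.

Block floating sections for an hour in 5% donkey serum with 0.3% Triton. Incubate overnight at 4°C with chicken anti-GFP (1:1000) and your rabbit antibody (pilot 1:250 to 1:2000), then for two hours with cross-adsorbed 488 and 647 secondaries (1:500) and DAPI. Include a no-primary control and some sections without anti-GFP, since patching depends on native brightness. If the rabbit antibody disappoints, use RNAscope.

Before counting, check that the rabbit staining looks alike in carriers and wild type. If it's brighter or differently located in carriers and traces GFP exactly, the antibody may be binding a native fragment fused to GFP, making overlap meaningless. Sequence the transgene junction and validate with an independent interneuron marker.

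Take confocal stacks from every sixth section where you'll record, aiming for 100 to 200 cells per mouse. Mark each channel independently, then report the percentage of green cells that are antibody-positive and the reverse. The first matters most for patching and should ideally exceed 90%.

I can't take bookings, but ask your core for perfusion training, a day of sectioning and three half-days on the confocal, the first assisted.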